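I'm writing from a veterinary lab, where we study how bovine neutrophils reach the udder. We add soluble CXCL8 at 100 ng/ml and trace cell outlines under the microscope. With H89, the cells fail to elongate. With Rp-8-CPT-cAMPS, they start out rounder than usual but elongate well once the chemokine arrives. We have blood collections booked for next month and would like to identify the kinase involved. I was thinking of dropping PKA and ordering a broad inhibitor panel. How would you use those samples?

Spend the first collection on weaker CXCL8. The panel assumes that you have excluded PKA, but your antagonist is a rival of cAMP, and a strong stimulus may supply enough cAMP to defeat it. H89 competes with ATP instead, so the two can disagree even when PKA matters. An effect confined to resting cells fits that possibility.

Try 100, 30, 25 and 10 ng/ml, always with the same Rp pretreatment. A reasonable start is 200 µM for half an hour. Look especially at a third to a quarter of your present dose, provided vehicle cells still elongate convincingly. If you later immobilize the chemokine, work out that dose afresh.

About five minutes in, score roundness as 4 × area/(π × major axis²). Subtract each treatment's own resting value and ask whether the drug shrinks the change. Otherwise, rounder starting cells could pass for inhibition.

Then follow cAMP and PKA with biosensors, taking a frame every ten seconds after CXCL8. Neutrophils are hard to transfect, so you may need a neutrophil-like line as an imperfect substitute. Don't assume that a Gi receptor lowers cAMP: in CEM T cells, CXCL12 raises it within tens of seconds, with calcium partly responsible. Half an hour in 20 µM BAPTA-AM will test calcium's role in yours. Forskolin's large, lasting rise would be a poor imitation.

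Finally, return to 100 ng/ml after an hour in 20 µM cell-permeant Ht31 or its inactive partner. Ht31 unanchors type II PKA, and extra cAMP cannot outcompete it.

Credit PKA with a role if you see antagonism at low CXCL8, activation ahead of elongation and agreement from Ht31. Present the high and low doses together, and leave the question open until then.

I'm extrapolating largely from drug effects in one human line, so use the sensor to check whether strong stimulation really restores PKA activity. If PKA stays suppressed and cells still elongate, order your panel.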